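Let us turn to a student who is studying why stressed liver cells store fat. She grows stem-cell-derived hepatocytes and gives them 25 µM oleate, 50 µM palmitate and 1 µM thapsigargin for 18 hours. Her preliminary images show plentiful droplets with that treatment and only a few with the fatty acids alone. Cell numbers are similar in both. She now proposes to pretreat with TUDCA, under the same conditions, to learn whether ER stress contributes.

Should she change her recipe first? She would have reason to if she had pushed palmitate toward 200 µM for maximum staining. Under that burden, fatty acids produce much of the lipid themselves, and a chaperone may show no benefit at all. But she is using 50 µM, and her images show that most of the droplets require thapsigargin. She already has a modest load with plenty to rescue, so her proposal stands.

Here is how she carries it out. First, she sets up four groups: fatty acids alone, fatty acids with TUDCA, fatty acids with thapsigargin, and fatty acids with both. She includes the usual carrier and single-drug controls, matches albumin and solvent, and plates in triplicate.

Second, she gives 500 µM TUDCA before starting the induction.

Third, about 4 hours into the induction, she harvests companion wells for CHOP and spliced XBP1. Why so early? Those transcripts can subside by the next morning, and she needs to know that TUDCA actually eased the stress. Without that evidence, a flat lipid result would mean very little.

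Fourth, at 18 hours, she stains droplets and nuclei, confirms that cell numbers have held, and calculates lipid per cell. She compares the thapsigargin groups with and without TUDCA, then looks at the other pair to see whether TUDCA also lowers lipid when no stressor is added.

Finally, she repeats the experiment with independent batches of cells.

If both the markers and the lipid fall, she can say that the result supports a role for ER stress under these conditions. She should stop short of calling it proof, because TUDCA is a bile acid with other effects on hepatocytes. That is the ordinary reading of an inhibitor experiment, and here it is the right one.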